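How can a correct idea fail its own rescue test? I have been reading about bacterial small RNAs that pair with two sites on a messenger using the same bases. One mutation breaks both contacts, so repairing one site may restore nothing. Shared parts make a single edit into two.

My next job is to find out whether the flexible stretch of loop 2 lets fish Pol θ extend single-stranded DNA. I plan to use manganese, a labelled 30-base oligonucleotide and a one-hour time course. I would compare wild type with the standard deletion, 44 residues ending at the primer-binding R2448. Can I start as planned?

My edit is double too. The flexible stretch is the contact I am thinking about, and the arginine is the site I would have overlooked. The RNA workers risk rejecting something real, whereas I risk crediting the stretch with the arginine's work. I need to separate the two losses.

The standard deletion's hairpin defect is already known to come from this hinge residue, since restoring it alone rescues extension. I can only suspect the same for single strands. Before starting, I will add a deletion confined to the disordered interior, an R2448 add-back and R2448A, and compare them over a thousandfold enzyme range. If only the constructs lacking the arginine are impaired, I will attribute the defect to the hinge. If folded deletions that spare the hinges also suffer, the stretch probably contributes.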